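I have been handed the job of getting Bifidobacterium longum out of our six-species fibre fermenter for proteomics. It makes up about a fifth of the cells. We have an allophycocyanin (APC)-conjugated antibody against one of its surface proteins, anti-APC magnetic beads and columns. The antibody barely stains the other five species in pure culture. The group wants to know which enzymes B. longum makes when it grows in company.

Those staining checks cannot tell me what is stuck to B. longum in the fermenter. Attached neighbours would ride through the column washes and put their proteins in my sample, so I need to detach them first.

I will label, bind the beads, wash, and remove all the supernatant, since any serum would inhibit the enzyme. Then I will resuspend in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C before loading, washing three times and eluting off the magnet.

Will I lose the label? Fluorescence and capture can survive this digestion, but the evidence is narrow and my antigen may be more fragile. I will split a labelled sample, digest half, and examine eluates and flow-throughs by cytometry and microscopy. I want fewer unlabelled events in the eluate with recovery unchanged. If recovery suffers, I will digest for less time. Plating and sequencing must confirm purity, because a mixed clump scores as one positive.

Trypsin probably trims surface proteins too, so I will wash in protein-free buffer and submit an identically treated pure culture.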